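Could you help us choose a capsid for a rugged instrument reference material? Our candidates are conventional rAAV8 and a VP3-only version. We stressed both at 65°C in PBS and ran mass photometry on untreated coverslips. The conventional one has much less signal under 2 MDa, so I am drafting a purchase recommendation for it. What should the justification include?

Hold the recommendation, because you may be ranking adhesion. Capsids bouncing off glass apparently create low-mass counts that blanks cannot reproduce. Heated conventional capsids stick and look cleaner, while VP3-only capsids keep bouncing.

For both candidates, stressed and unstressed, compute unbinding/(binding + unbinding) from matching negative and positive capsid windows. If low-mass counts of both signs follow that fraction, drop them from your justification. Compare fragmentation by sedimentation velocity instead, and test genome-sized peaks with nuclease. Score genome ejection only with verified empty-free stock or an internal standard, since losing full capsids mimics it.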